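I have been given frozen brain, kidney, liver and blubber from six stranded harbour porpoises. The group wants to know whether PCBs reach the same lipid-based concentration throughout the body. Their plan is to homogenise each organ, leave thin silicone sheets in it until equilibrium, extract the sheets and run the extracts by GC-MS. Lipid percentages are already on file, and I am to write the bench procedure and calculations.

What will be in those extracts? Silicone absorbs some lipid, and that lipid brings its own PCBs. Simply dividing by sheet mass could put liver or blubber more than a quarter too high.

The lipid percentages look useful for fixing this, but uptake does not follow them. I should expect roughly 0.3% gain in brain and 0.6% in kidney, although kidney is leaner. One shared allowance would miss that twofold gap, so every sheet needs its own measurement.

I will record each clean, dry mass, m, on the microbalance. After exposure I will wipe, briefly rinse with water, dry and reweigh, taking f as the gain divided by m. From the blank-corrected PCB amount A, the polymer concentration is C = A/[m(1 + Kf)]. K is the congener's lipid/silicone partition coefficient, roughly 23 if I cannot find one. The group's answer is K × C.

Evidence for those expected gains is thin, and a given porpoise may reverse them. I will include replicates and weighing blanks, then compare organs within each animal, corrected and uncorrected.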